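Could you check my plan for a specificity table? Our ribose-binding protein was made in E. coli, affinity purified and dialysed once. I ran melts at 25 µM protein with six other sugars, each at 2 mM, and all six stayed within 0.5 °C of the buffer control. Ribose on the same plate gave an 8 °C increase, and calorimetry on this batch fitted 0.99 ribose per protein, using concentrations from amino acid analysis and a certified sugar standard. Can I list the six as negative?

Melting shifts arise when a compound binds the folded protein and makes it harder to unfold. Flat results usually reflect little binding, but they can also arise when a binding protein retains a host metabolite through purification. An unresponsive preparation therefore normally needs about four successive dialyses and a repeat of the panel before its negatives mean much.

Your batch, however, accepts 0.99 ribose per protein at well-established concentrations. Essentially every site is available, and the ribose wells show that binding registers on this plate. Further dialysis has no occupancy problem to solve.

Go ahead with the table. Check that replicates agree, subtract the mean melting temperature in buffer from the mean with each sugar, and apply the usual threshold of about 2 °C. List the six as giving no detectable stabilisation at 2 mM, with ribose as the positive control. Shift size is a poor measure of affinity, so if your argument depends on one particular sugar failing to bind, test that sugar by calorimetry as well.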